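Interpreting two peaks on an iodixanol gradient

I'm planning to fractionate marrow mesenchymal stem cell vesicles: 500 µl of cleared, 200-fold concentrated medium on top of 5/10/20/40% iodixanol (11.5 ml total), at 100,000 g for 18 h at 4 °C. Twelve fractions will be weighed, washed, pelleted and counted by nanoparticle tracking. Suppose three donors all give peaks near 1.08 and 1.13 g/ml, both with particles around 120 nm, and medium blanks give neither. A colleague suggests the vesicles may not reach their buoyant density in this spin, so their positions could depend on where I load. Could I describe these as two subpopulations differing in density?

Yes, you could describe them as two vesicle subpopulations with buoyant densities near 1.08 and 1.13 g/ml in iodixanol.

Your colleague's concern would matter if the particles were still travelling when the rotor stopped. As a rough estimate, a 120 nm vesicle that is 0.05 g/ml denser than its surroundings moves a few centimetres per hour at 100,000 g, even allowing for the viscosity of cold iodixanol. It slows as it approaches its own density, but the tube is only about nine centimetres long, so 18 hours leaves ample time to settle. Slow equilibration is more of a problem with short spins, much smaller particles or viscous sucrose gradients.

The matching sizes help too. Particles of the same size and density, loaded together, would travel together, so an unfinished run would not readily split them into two bands. Weighing gives you the actual density of each fraction, three donors show that the pattern is reproducible, and the blanks exclude the medium as its source.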